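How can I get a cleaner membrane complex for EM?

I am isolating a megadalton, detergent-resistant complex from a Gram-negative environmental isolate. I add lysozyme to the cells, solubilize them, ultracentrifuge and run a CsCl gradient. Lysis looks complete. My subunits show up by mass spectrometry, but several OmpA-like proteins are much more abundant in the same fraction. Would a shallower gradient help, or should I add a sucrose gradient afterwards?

**Best answer:** Change when you add lysozyme before you try either. Your contaminants share the ability to bind peptidoglycan, and complete lysis does not mean complete wall digestion. They are probably riding on surviving scraps of wall, which makes them behave like huge complexes. Another gradient leaves those scraps intact.

Extract the cells with detergent first, clarify at 10,000 × g, and collect the particles at about 140,000 × g for 40 minutes. Take up that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA and protease inhibitors. Give it 0.5 mg/mL lysozyme for 15 minutes at 37 °C. With the membranes dissolved, the enzyme has much better access. Now repeat the high-speed spin and load only the resuspended pellet onto CsCl. The liberated proteins should be left behind in the supernatant.

This has not been established across species, and timing may not be the only factor. Split a harvest, try both orders, and check whether your subunits become the main bands.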